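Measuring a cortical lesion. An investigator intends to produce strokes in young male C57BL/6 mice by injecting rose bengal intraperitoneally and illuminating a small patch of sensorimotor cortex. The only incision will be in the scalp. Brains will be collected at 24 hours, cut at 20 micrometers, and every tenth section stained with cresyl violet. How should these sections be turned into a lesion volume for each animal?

Ordinary serial-section measurement is appropriate. Total volume needs more care in mouse filament occlusion, where closure of the common carotid can add an infarct in the posterior cerebral artery territory. That finding varies between laboratories, and filament users should inspect the hippocampus and thalamus in their own animals. In the present experiment the neck is untouched and clotting is confined to the illuminated region. The carotid supply to the posterior territory is never interrupted.

Begin sampling at a random section among the first ten, and continue through the entire lesion. Code the slides to conceal group identity, calibrate the images against a scale, and outline the pale, damaged area on each section in square millimeters.

Every tenth 20-micrometer section gives a spacing of 0.2 mm, so the volume in cubic millimeters is the sum of the areas multiplied by 0.2. Apply the same boundary criteria and swelling correction to every brain. Use the resulting single volume per mouse as the outcome, and keep the surgery as planned.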